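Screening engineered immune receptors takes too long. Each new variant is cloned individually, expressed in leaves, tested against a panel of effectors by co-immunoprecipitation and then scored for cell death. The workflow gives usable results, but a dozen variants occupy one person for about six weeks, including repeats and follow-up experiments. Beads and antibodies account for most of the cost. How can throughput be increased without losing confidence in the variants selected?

Screen by cell death first and reserve co-IP for the finalists. Cell death is cheaper and measures the function you are selecting for.

1. Clone in parallel. Build a Golden Gate acceptor containing the constant receptor regions and insert synthesised variable domains in batches of 24 to 48. If you are swapping an NLR's integrated domain, include a domain-deleted receptor in the first batch.

2. Spot-infiltrate each variant with the effector panel, including receptor alone to catch autoactivity. Put a known responding pair on every leaf and test effectors alone in each batch.

3. Use about six spots per combination across at least three plants, rotating positions. Score blind on a fixed scale at three to five days, with pass criteria set beforehand.

4. Repeat hits on a separate plant batch with an Agrobacterium dilution series, which separates variants that all look maximal at the usual dose.

5. Run co-IPs on the best two or three against only the informative effectors. Try 10 µl of beads, validating that amount with your positive control. With some domain swaps, the original effector still comes down through the rest of the receptor without activating it, so run the domain-deleted control alongside and judge specificity by cell death.

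Freeze discs from spare patches before necrosis starts, so you can check expression of surprising negatives without reinfiltrating. Running your last dozen variants' existing data through these criteria will show whether you would have missed a winner.

For hundreds of variants, prescreen the binding domain by yeast two-hybrid or yeast display, then confirm activity in leaves.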